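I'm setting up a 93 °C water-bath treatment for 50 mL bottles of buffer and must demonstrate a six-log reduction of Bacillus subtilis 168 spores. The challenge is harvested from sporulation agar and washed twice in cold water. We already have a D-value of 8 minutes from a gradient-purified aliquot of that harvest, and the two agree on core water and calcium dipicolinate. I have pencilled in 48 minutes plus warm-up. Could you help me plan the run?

Lightly washed spores die more slowly in wet heat than purified spores from the same harvest, and the gap is wider when they are grown on agar. Core water, calcium dipicolinate and germination can all agree despite it. Your 48 minutes is therefore likely to be short. Purely as arithmetic, a true D of 12 minutes would give you only four logs. No general correction exists, so the hold must come from your twice-washed material.

1. Fix that preparation in writing, including growth format, washes, and any sonication, gradient or preheating.

2. Inspect it microscopically for debris, clumps, vegetative cells and germinated spores. Pellet a suspension at an OD600 of 50 and estimate supernatant protein at 280 nm. Expect roughly 0.3–0.8 mg/mL when crude, 0.1–0.2 after repeated washes and under 0.01 after a gradient. These figures describe purity only.

3. If you will use both grades, divide at least two independent harvests into washed and purified portions, with equal counts, cold storage and preheating.

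4. Make the decisive measurement by counting survivors over time in your buffer at 93 °C. Plot log10(N/N0), with N0 the starting count, and read the time to −6. Use D = −1/slope and time = 6D only if the line stays straight that far.

5. Take the slowest-dying relevant preparation, then add the bottles' heating lag and a margin for batch variation.

6. Confirm with that preparation in the coldest bottle, loading enough spores to detect a millionfold drop. Measure again after any change in cleanup.

The evidence for this effect is limited to a few strains, mostly in dense aqueous suspensions at 90–93 °C. Protection by debris or protein is unproven, and preheating may contribute. Your matched portions will show how large the difference is in your buffer.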